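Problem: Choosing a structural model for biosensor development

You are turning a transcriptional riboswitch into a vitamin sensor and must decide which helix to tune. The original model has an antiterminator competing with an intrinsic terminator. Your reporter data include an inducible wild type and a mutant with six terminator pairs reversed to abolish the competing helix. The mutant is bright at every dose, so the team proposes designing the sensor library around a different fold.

Constant brightness can arise when reversed pairs damage the terminator itself. Four beside the loop may suffice, even with pairing, GC content and U-tract retained, though limits are poorly mapped. Postpone the library decision. Reverse pairs in single increments from both ends of the overlap, separately, and assay each version, including your existing mutant, with and without the aptamer and upstream antiterminator strand. Disregard versions whose isolated terminators leak more than wild type's. If a remaining switch stays off at every dose, build the library around the original model.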